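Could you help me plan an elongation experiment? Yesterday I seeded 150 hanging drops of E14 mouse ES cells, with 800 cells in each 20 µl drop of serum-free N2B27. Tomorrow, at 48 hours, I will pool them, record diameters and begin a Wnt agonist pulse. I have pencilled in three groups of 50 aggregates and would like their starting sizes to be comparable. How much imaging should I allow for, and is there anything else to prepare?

Allow for considerably more than 150 aggregates, possibly several times that, with a broad range of sizes. N2B27 drops at your density usually form multiple aggregates. Getting just one is characteristic of drops with serum and LIF, or of N2B27 in round-bottomed wells, and neither expectation carries over to your lids.

Since you need comparable sizes, I would reseed for the elongation work. Put counted cells into non-adherent, round-bottomed 96-well plates, starting around 300 per well and trying roughly 200–800 for your stock. Very small aggregates may grow badly, while those above about 600–800 cells tend to lose organisation or produce several outgrowths. Check for one per well at 48 hours and culture them individually to avoid fusion. Give the pulse from 48 to 72 hours, because reproducible shape also depends on timing.

You can still characterise the current batch as a mixed population.

1. Before pooling tomorrow, image about ten drops while they are still hanging. Count every aggregate and take the mean per drop, k. There is little evidence on how large k is, so rely on your own count.
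2. Budget imaging for 150 × k × the fraction you expect to recover.
3. Treat 800/k as the upper limit on average starting cell number. Multiplying a single aggregate's expected diameter by k^(-1/3) gives a rough scale, though individuals will differ.
4. Let those first images determine your objective, the number of fields and the boundary between aggregates and debris. Keep the little aggregates, or the batch will look larger and more even than it is.
5. Record the per-drop counts alongside a complete diameter histogram.
6. See whether the pooled count agrees with your estimate. If it is much lower, examine transfer losses, fusion and your cutoff. Finding about 150 would not by itself show that you had recovered everything.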